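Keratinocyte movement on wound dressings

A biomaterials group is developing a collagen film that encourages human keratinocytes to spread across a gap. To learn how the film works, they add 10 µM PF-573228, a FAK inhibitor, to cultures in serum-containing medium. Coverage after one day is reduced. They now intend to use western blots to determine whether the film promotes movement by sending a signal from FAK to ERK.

Begin by measuring which way ERK phosphorylation moves, both about one hour after dosing and at the end of the assay. Give each harvest a vehicle control grown on the same film, with the serum, cell density and exposure schedule used to measure coverage.

The direction cannot be deduced from the pathway. A linear model predicts a decrease, and a model with compensating inputs predicts little change, yet the response can exceed baseline altogether. Caco-2 intestinal cells given this inhibitor can show elevated phospho-ERK within the hour and about twice the control level after a day, although their FAK phosphorylation and migration are both reduced. Results elsewhere are inconsistent: FAK inhibitors lower phospho-ERK in some cells and leave it unchanged in others. Keratinocytes on a new material must be checked in their own right.

Next, probe all samples for FAK-pY397, total FAK, phospho-ERK and total ERK. Loss of pY397 shows that FAK was inhibited, whatever ERK does. Use the full panel for any MEK inhibitor control too, as it can increase FAK phosphorylation.

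Then express each response as

fold change = (phospho/total in treated cells) / (phospho/total in time-matched vehicle).

Test for a difference in either direction. Choose the number of independent cultures from pilot variability, allowing for the late ERK value to be the least precise.

Where the two harvests disagree in direction, add times between them and compare the coverage gained in each interval. A deficit at 24 hours may have arisen during a short period of suppression.

Finally, examine any overshoot with a concentration series and a chemically unrelated inhibitor or FAK knockdown. Agreement supports an effect through FAK. Relief of negative feedback is plausible but untested, and a single 10 µM treatment cannot exclude other targets. Reduced coverage alone does not show that the film acts through ERK.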